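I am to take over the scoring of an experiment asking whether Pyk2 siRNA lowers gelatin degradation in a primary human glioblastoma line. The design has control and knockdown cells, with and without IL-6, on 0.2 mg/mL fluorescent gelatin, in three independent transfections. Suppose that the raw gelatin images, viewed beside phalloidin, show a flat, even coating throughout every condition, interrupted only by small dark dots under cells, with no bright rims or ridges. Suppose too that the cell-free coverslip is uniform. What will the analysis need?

The natural measure is the area below a brightness cutoff, divided by cell number. For that to mean digestion, the dark patches have to be places where gelatin was eaten away.

I know when that fails. In some primary human glioblastoma lines, cells treated with Pyk2 siRNA pull the coating into folds and tear it, both unstimulated and with IL-6. A cutoff counts those gaps along with real digestion, so an inhibition could disappear from the numbers. The sign is a sharp-edged opening next to bright, bunched gelatin.

The images I am supposing have nothing like that. The coating lies flat in every condition, including both knockdown groups, and dark dots without bright rims are what digestion typically leaves. The cell-free glass shows a sound coating. I do not need to know why other cultures tear their gelatin, because these images already show that there are no tears to miscount. That leaves nothing to mask and no reason to add an experiment.

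My steps will be these.

1. I will code the filenames so that treatment cannot influence my settings.
2. I will choose one threshold that separates the dots from the intact coating, and apply it to all groups imaged together at the same exposure.
3. I will measure the area below that threshold in each field and count the nuclei in the same field.
4. I will divide dark area by nuclei, then average the fields for each condition within each transfection.
5. I will decode the files and compare knockdown with control, with and without IL-6, treating the three transfections as my replicates.

A lower score will mean less degradation per cell, and a similar score will mean that I detected no reduction. I will threshold as usual and report the result with representative images.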